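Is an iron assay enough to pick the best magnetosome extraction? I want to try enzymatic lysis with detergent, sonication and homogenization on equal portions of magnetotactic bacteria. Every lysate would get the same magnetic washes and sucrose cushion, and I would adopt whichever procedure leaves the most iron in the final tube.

You could end up rewarding a procedure for bacteria it never opened, because the assay counts their iron too. With frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 at bench scale, one lysozyme and detergent reagent gives roughly 90% lysis, and whole cells remain after ten magnetic washes and a 60% sucrose cushion. Iron comes out higher than after mechanical lysis, although whether those cells cause the increase is unsettled.

Whatever your strain or reagent, do this before ranking:

1. Disperse each product and count cells under phase contrast alongside DNA staining. Staining alone can miss cells that have lost DNA.
2. Add a known number of cells to a sample to verify the counting.
3. Multiply the cells remaining in each product by the iron per cell of the original culture. This estimates the most they could hold.

When that amount is small beside the difference between products, and no clumps could hide cells, rank by uncorrected iron. In any other case, set the ranking aside and extract again by sonication or homogenization, both of which avoid the visible carryover.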